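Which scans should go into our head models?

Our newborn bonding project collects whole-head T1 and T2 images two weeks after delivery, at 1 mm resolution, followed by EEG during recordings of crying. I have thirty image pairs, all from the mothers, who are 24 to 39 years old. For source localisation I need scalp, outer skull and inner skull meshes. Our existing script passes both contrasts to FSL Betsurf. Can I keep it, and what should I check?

A model built hastily from T1 alone, just because this is a newborn project, could misplace the inner skull and give you the wrong skull thickness. Compact bone and cerebrospinal fluid both look dark on T1, while bright fluid on T2 helps to tell them apart.

The reason for caution about T2 applies when you extract the outer scalp of a baby at roughly 32 to 44 weeks postmenstrual age. There, adding it can make Betsurf considerably worse, and automatic thresholding of T1 is the better starting point. Your images are of adult women, so keep your script and proceed normally.

1. Open both images for each mother. Confirm that the scalp is fully covered and that motion has not blurred the outline, since the software cannot recover anatomy that was never imaged.
2. Run `bet T1 out -A2 T2`, substituting your filenames. This extracts the brain, performs the required registrations and calls Betsurf with both contrasts.
3. Check that the registered T2 lines up with the T1. Misalignment would give the fit two different positions for the same edge.
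4. Overlay the three surfaces on the images in axial, coronal and sagittal views. Look especially near the frontal sinuses and skull base, where air and bone are hard to distinguish.
5. Confirm that each mesh is closed and that none crosses another. If a fit has failed, correct the initial brain extraction or registration and run it again.
6. Align the electrode positions to the scalp using the nasion and preauricular points, and check that the electrodes sit on the skin.
7. Assign conductivities to the three compartments and compute the forward model in your EEG package.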